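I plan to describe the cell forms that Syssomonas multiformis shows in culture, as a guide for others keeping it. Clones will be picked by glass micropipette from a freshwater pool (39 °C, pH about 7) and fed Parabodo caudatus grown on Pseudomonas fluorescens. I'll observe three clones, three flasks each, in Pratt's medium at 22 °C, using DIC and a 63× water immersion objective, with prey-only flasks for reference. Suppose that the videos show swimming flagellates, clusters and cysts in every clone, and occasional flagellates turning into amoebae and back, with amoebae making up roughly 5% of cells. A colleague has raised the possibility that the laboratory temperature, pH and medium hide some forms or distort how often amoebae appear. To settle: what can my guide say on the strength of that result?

Live DIC video records what cells do under the conditions supplied, and following one cell through a transformation links its forms directly. Clonal cultures and prey-only flasks guard against mistaking another organism for a life stage. The pool was 17 °C warmer, so other forms or proportions could occur there, but my readers will be keeping cultures, and the conditions I used are the ones they need described.

The guide can say that, in Pratt's medium at 22 °C with Parabodo caudatus as prey, all three clones produced swimming flagellates, clusters and cysts, and that flagellates occasionally became amoebae and changed back. Amoebae made up roughly 5% of cells in these cultures.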